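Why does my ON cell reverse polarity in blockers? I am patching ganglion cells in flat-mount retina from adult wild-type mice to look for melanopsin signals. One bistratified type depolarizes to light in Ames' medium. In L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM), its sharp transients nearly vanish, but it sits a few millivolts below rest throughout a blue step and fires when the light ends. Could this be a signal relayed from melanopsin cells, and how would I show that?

Best answer: Test for surviving OFF input first, by adding 1 μM ACET, a selective GluK1 kainate antagonist.

Although DNQX acts on AMPA and kainate receptors, 40 μM may incompletely block the GluK1-containing receptors through which cones drive OFF bipolar cells. Some excitation would then persist in darkness, disappear in light and return at offset, explaining both your dip and your burst. Losing the transients does not establish blockade.

1. Record in control medium, then in 100 μM L-AP4. This can unmask OFF input even in an apparent ON cell.
2. Add 30 μM D-AP5 and 40 μM DNQX, and record again.
3. Add 1 μM ACET to all three and repeat. Only now should you expect a nearly flat trace from a cell without melanopsin drive.
4. At every stage, give steps of about 15 seconds from roughly 11 to 13.5 log photons/cm²/s.
5. Subtract baseline from the voltage in the final five seconds, following the lower envelope so that spikes do not distort it. Examine the period after offset separately.
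6. Hold other cells in the three drugs for the same total time, so that slow wash-in is not mistaken for an ACET effect.

A hyperpolarization that barely changes with intensity and largely disappears in ACET points to OFF leakage. Melanopsin instead produces a slowly building depolarization that needs roughly 12 log photons/cm²/s, grows with intensity, decays over many seconds and survives ACET. If you find that, use melanopsin staining and tracer coupling to help distinguish intrinsic from relayed responses.

The evidence for leakage comes from few cells of one type, the receptor location is inferred, and findings differ between labs. Array recordings can look silent without ACET, but population spikes may conceal a hyperpolarization. Let your own voltage traces before and after ACET decide.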